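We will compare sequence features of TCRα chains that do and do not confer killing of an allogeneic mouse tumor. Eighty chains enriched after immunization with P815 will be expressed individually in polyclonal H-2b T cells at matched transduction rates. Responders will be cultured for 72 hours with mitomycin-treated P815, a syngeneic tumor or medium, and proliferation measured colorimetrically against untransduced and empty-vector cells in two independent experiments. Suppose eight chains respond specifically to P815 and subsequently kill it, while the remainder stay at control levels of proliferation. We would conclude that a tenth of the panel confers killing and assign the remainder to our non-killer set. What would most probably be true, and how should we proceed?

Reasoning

The property I want to classify is killing, but seventy-two chains would get their label from proliferation alone. That works only if every chain that confers killing also raises the colorimetric signal above control.

Unequal transduction is already handled, and the syngeneic tumor and medium controls address nonspecific growth. Mitomycin-treated P815 can still reduce a metabolic dye, but that background is shared across chains. The eight positives were also tested for killing, so I have little reason to doubt them.

The negatives trouble me more. Each introduced alpha chain pairs with many endogenous beta chains, and perhaps only a small fraction of those pairs recognize P815. Meanwhile, polyclonal H-2b cells already respond to this H-2d tumor, so the control level includes an alloresponse. If the cells were activated for transduction, as is usual, they may also still be dividing. A useful minority of new effectors could easily disappear in that bulk signal. Moreover, cytotoxic granule release generally needs less stimulation than sustained proliferation, and restimulated effectors can kill their targets and then die themselves. Repeating the experiment would reproduce these misses, and confirming only the positives could never reveal them.

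I therefore think it likely that some of the seventy-two confer killing, although I cannot say how many. A tenth is a lower bound, and the proposed comparison risks finding sequence features of strong proliferation while leaving killers in the reference group.

I would test all eighty chains directly in a short P815 killing assay across several effector-to-target ratios, keeping the empty-vector cells and syngeneic targets as comparators. Only chains that add no killing in that assay should enter the non-killer set, and until then I would label the remainder as untested for cytotoxicity.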